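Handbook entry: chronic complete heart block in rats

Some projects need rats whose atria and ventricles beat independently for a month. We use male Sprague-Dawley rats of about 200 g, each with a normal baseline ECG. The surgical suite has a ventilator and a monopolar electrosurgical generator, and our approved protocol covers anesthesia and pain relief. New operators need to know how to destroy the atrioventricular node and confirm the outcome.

Counting immediate block as success flatters needle ablation. An energized needle sticks in myocardium and tears it on withdrawal, so half the rats or more may bleed to death. Lasting block needs no puncture.

1. Polish a 3 cm wire, 0.8 mm wide, to a rounded end and secure it to the pencil with insulating tape. A 2 mm tip usually touches the aorta, causing fatal hemorrhage.
2. Open the right chest between ribs three and four. Retract the auricle with a pointed cotton swab, because forceps can cause bleeding.
3. Rest the tip on the myocardium between the fat pad and aorta, clear of the vessel. Heat reaches the node from there.
4. Coagulate at 20 W for 5 seconds. Repeat once if P waves still conduct after a minute.
5. Watch for two hours, when death or recovered conduction is likeliest.
6. Record five-minute ECGs at one, two and four weeks, since early block can fade.

Results differ between laboratories, so pilot this and count lasting block among all operated rats.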